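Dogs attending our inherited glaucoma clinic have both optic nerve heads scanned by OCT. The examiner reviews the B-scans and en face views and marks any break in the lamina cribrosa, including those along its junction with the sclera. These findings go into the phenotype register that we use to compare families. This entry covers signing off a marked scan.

Confirm any break at the scleral junction with polarization-independent imaging before registering it as structural. Birefringent collagen can create a convincing dark band there on conventional OCT, in multiple sections and en face.

1. Acquire a dense volume with polarization-diversity detection and equal reference powers. The two orthogonal channels capture light that a single channel misses.
2. Generate |E1 + E2|² and |E1|² + |E2|² from the complex signals. The former behaves like a conventional scan, while the latter removes the band.
3. Identify the marked break in the former, because otherwise a positioning error could look like its disappearance.
4. Examine that exact section in the latter, then compare en face views. Restored tissue signal means artifact. A remaining break supports a lesion once shadows are ruled out.
5. If only conventional scans are available, enter the scanner model and "possible defect; birefringence artifact not excluded." Keep these entries apart from central holes so that family comparisons can be rerun without them.
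6. Log how many breaks fill in, since the limited human evidence gives no rate for dogs.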